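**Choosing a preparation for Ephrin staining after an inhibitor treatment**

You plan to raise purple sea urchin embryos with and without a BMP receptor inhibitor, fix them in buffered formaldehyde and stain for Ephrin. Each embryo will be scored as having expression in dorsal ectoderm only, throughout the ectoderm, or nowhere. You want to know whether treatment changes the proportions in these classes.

Buffered formaldehyde is the standard choice, and its weakness is that, on limited qualitative evidence, it does not reveal Ephrin on the thin basal threads called cytonemes. Cold methanol shares that weakness. It matters when the question is where the ligand lies on a cell, because the threads bear most of the dorsal staining in embryos fixed with the cytoskeleton-stabilizing buffer PEM.

**Does it affect this assay?** It does not. Your three classes record which tissue expresses Ephrin, and the correct tissue stains with any of these fixatives. An embryo with a positive dorsal territory goes into the same class whether or not its threads are visible.

**What to do.** Fix treated and untreated embryos alike, wash in PBS, block and stain. Image both groups with the same settings, and confirm that untreated embryos show positive dorsal and negative ventral ectoderm. Report the outcome as a distribution of expression territories. No extra fixative comparison is needed, so run the experiment in buffered formaldehyde as planned.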